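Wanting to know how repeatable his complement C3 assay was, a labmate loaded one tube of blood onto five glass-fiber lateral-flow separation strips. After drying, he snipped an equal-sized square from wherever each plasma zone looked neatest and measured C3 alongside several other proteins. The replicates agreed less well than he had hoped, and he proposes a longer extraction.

He should fix the cutting position first. A square within 5 mm of the red cells can deliver close to double the protein of one farther along, where yield tapers slowly. On fresh strips, he should drop that band and extract all the plasma-bearing membrane from 5 to 20 mm as one piece. These limits may vary by device, which assaying successive 5 mm slices will reveal.

If whole strips still read high or low across proteins, he should scale each response by the replicates' mean total protein divided by that strip's total, saving the originals.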